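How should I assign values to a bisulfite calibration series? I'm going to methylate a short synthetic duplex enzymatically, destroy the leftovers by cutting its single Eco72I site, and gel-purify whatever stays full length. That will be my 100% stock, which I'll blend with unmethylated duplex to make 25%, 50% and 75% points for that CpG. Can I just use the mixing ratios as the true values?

Only after qualifying the stock. Hemimethylated duplexes of either orientation partly survive Eco72I, so purification can retain unmethylated strands and leave your assigned values too high.

Before purifying, digest an aliquot at 1.8 units per pmol for 16 hours at 37 °C, alongside controls methylated on neither strand, each single strand and both. A denaturing gel will show complete, partial and almost no control cutting, respectively. Stock cut fraction divided by hemimethylated cut fraction gives the maximum incompletely methylated share. Use mixing ratios if that fits your error budget, and otherwise remethylate.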